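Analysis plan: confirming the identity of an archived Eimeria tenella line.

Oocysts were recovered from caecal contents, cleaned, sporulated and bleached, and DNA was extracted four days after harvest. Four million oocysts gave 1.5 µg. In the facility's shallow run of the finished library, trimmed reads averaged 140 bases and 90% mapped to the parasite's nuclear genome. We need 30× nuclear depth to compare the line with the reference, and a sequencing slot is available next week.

Extraction this soon after harvest can waste a run when host and bacterial DNA survives cleaning. Such preparations benefit greatly from about five weeks in 2% potassium dichromate at room temperature, probably because the contaminating DNA decays. Here, however, 90% of reads from the actual library already map to the nuclear genome. Organelles should explain much of the remainder, leaving little for storage to remove. We will sequence the existing library next week.

1. Record the yield check. At about 0.5 µg per million sporulated oocysts, the sample could hold 2 µg. The 1.5 µg recovered is consistent with the pilot.

2. Calculate the order. Depth equals reads × trimmed read length × nuclear mapped fraction ÷ genome size. For a 53 Mb genome, we need 30 × 53,000,000 ÷ (140 × 0.90), or about 12.6 million reads. We will request 16 million, counting each mate separately, to allow for duplicates and filtering.

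3. Submit the same library that was piloted, so that the measured fraction applies to the full run.

4. Trim adapters and poor-quality bases, align to the nuclear, mitochondrial and apicoplast references together, and mark duplicates.

5. Confirm that the nuclear fraction agrees with the pilot, and classify the unmapped reads. A large disagreement will prompt a check of sample labels and index assignments.

6. Report nuclear depth and breadth separately from organellar coverage. The organellar genomes will be very deeply covered because they occur in many copies, although they make up only about 6% of parasite DNA. If usable nuclear depth is below 30×, order more reads from this library.

7. Call variants in well-covered, uniquely mapping nuclear regions. Report differences from the reference, along with any intermediate allele frequencies that could indicate a mixed line.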